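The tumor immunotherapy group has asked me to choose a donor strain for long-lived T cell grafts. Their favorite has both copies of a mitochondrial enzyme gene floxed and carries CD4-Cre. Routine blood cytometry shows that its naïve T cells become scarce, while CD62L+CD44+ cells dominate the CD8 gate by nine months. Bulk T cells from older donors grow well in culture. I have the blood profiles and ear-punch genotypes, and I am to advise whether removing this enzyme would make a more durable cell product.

My recommendation depends on whether the cells they like actually lack the enzyme gene. Ear punches only tell me what the mice inherited. CD4-Cre usually misses under 1% of cells, but if the mutants fare badly, that remnant can expand in the lymphopenic animal and take over a CD44-high subset. Good growth in culture could then be ordinary wild-type behavior, and we would be choosing a harmful modification.

So the sort comes first. I need naïve, CD62L−CD44+, and CD62L+CD44+ cells, from CD4 as well as CD8, from young and aged donors. Each gets genomic PCR that resolves floxed and deleted alleles. I can't assume that young donors or normal-looking subsets are safe. Nobody knows how common this outgrowth is across genes, and its timing varies, so I need this strain's own pattern.

For samples with both bands, I'll quantify the floxed exon against an unaffected locus, calibrating to Cre-negative floxed cells. The retained allele fraction is r = 2^(−ΔΔCt). An undeleted cell could have one or two intact copies, so such cells make up between r and min(2r, 1) of the sample. I'll collect absolute counts at around 2, 6, and 12 months and subtract that share.

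Functional work should use young subsets with proven deletion. I'll pulse BrdU for 14 days and chase for 60 to help separate low production from poor persistence. I'll also transfer dye-labeled naïve cells to Rag-deficient mice, reading homing on day 2 and division on days 4 to 7. Mutants that arrive but cannot divide are unlikely ancestors of the expanded population. Durability of real memory needs inducible deletion after the primary response.

If the favored cells retain the gene, I'll advise against the strain and report that undeleted cells replaced failing mutants. If they are fully deleted, it remains a candidate, though homeostatic expansion could still explain their phenotype.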